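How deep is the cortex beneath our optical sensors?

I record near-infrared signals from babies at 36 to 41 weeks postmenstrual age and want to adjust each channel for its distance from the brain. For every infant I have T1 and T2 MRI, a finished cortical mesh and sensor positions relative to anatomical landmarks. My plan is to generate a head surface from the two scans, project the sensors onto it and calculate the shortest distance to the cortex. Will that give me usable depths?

Your depths inherit every local scalp error, so build that surface from T1 alone. Giving Betsurf T2 as well can more than double 95th-percentile errors in neonates, and even T1-only Betsurf can occasionally stray by a centimetre.

Thresholding tends to limit those extremes. Maximise w0 × w1 × (m0 − m1)², using the voxel fractions (w) and mean intensities (m) on either side of the threshold. Fill along all three planes, extract the boundary, then project your sensors. Validation is sparse, so check the largest deviations from hand-traced scalp beneath your array.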